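When do two results count as only one? Blocking the herpes simplex polymerase with drugs prevents a rise in host transfer RNA, and so does deleting it. The rise nevertheless needs no genome replication. Both interventions also cut viral RNA sharply, which may explain their misleading agreement.

Or consider mapping a phage genome's ends by Ion Torrent sequencing. A stack of read edges and a step in coverage can coincide, yet both fall short of the real end. The reason is unknown, but they derive from the same library. Each pair of results is open to a single fault.

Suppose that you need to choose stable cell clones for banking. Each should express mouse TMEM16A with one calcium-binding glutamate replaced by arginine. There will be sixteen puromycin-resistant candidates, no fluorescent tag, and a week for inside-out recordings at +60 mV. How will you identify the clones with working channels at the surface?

Any tests that lean on the disabled part will also count as only one. High calcium and strontium pair up like the drug and the deletion, probably because both ions need the same oxygen ligands. Good clones could fail twice and be thrown away.

Screen with the activator whose potency the mutation changes least. Wildtype rankings are no guide: cadmium is about a thousandfold less potent than calcium there, but opens mutants that stay shut in 10 mM calcium or strontium, with no cysteine added.

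1. Prepare 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2. Leave out chelators.
2. Pilot 10 µM to 10 mM cadmium on transiently expressed wildtype and mutant, expecting to need millimolar levels.
3. For each clone, apply calcium first and cadmium last.
4. Check that the current reverses on washout and is missing from parental cells.
5. Bank cadmium-responsive clones even if calcium does nothing, and mark silent ones as unresolved.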